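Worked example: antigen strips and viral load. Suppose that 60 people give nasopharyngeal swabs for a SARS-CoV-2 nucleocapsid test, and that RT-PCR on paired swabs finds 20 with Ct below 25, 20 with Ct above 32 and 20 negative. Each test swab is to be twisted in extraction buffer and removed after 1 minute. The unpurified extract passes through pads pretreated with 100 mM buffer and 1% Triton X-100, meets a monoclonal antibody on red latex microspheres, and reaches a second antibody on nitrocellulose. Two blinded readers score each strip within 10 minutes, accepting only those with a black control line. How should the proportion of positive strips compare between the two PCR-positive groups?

Let's start with how far apart our groups are. Each PCR cycle is roughly a doubling, so the gap from Ct 25 to Ct 32 means at least about a hundredfold difference in RNA, and typical members of the groups will differ by a thousandfold or more. Nucleocapsid tracks RNA imperfectly, but well enough over that range. Our strip has no target amplification, and such tests generally fade out somewhere in the high twenties of Ct, so the groups should fall on opposite sides of its limit.

Now we should ask whether mucus, blood, sprays or medicines in the unpurified extract could upset this. They can slow flow, weaken binding or make latex stick. But extraction dilutes them, the buffered pads limit pH differences, and Triton reduces sticking while helping to release nucleocapsid. Serious flow failures lose the control line and are excluded. To erase our comparison, interference would have to suppress most strong samples or create lines in most weak ones. An occasional wrong strip is much more plausible, and our 20 PCR negatives would expose widespread false lines.

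Could we have too much antigen, saturating both antibodies separately and weakening the line? That hook effect needs extreme concentrations and would usually leave a visible line anyway. It is very unlikely to remove many of our 20 strong positives.

So we expect a much higher proportion of positive strips in the group with Ct below 25. As rough estimates, we might see 18 to 20 of 20 positive there, against 0 to 4 of 20 above Ct 32, with the PCR negatives all or nearly all negative. The exact counts depend on the antibodies and swabbing, but the direction should be clear.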